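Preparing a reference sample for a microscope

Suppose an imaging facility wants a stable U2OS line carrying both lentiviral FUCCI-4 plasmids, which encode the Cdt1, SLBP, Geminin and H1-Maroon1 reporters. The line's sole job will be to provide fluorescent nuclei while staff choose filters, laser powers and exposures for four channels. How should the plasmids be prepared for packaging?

Both plasmids can be used as supplied. Stably expressed H1-Maroon1 may slow the proliferation of transduced U2OS cells, so it is normally deleted from new lines meant for timing the cell cycle, where the other three reporters suffice for staging. This line, however, serves only to set up imaging channels. A longer cycle would not alter the choice of a filter, and the staff need the Maroon1 signal to adjust the fourth channel. Package the two plasmids unchanged, transduce the cells and set up the microscope with all four colours.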